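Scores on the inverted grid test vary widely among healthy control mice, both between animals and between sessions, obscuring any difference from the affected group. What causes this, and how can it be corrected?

The usual cause is motivation: healthy mice often let go before they tire, especially once they learn that falling is harmless. Watch a few trials, since a mouse that looks down and drops is choosing to leave, whereas a tired one sags and loses its grip.

- To discourage jumping, hold the grid about 40 to 50 cm above soft padding, within your approved limits, and promptly replace mice that jump. Test no more than weekly.
- Heavier mice fall sooner, so match age and sex and plot hang time against weight. If they are related, include weight as a covariate or report weight multiplied by time.
- Handling differences shift whole sessions. Keep the same mesh, operator and time of day, allow 30 minutes to acclimatise, and let all four paws grip before inverting over about two seconds.
- Single trials are noisy. After one familiarisation session, take the best of three trials, with at least five minutes of rest between them.

Use a fixed cutoff, such as 180 seconds, and lengthen it if affected mice also reach it. Treat capped trials as censored observations.

Try the revised procedure on six to eight controls on two occasions. If scores still scatter, switch to a grip strength meter for weakness, or the balance beam if the expected deficit is coordination.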